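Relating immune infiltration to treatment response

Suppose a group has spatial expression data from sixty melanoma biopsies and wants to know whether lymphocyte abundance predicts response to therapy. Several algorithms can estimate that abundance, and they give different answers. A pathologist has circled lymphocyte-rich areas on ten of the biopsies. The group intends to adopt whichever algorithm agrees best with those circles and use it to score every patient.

Check the uncircled tissue before choosing the algorithm. Circles can omit whole dense infiltrates, so the closest match may be an algorithm that also misses them, understating infiltration across the cohort. Pool the uncircled spots that any algorithm scores unusually high, and mix them with equally many random spots and some circled ones. Have a second pathologist grade shuffled image crops without knowing their groups or scores. If the disputed spots grade above the random ones and resemble the circled ones, correct the individually reviewed labels and repeat the comparison before scoring patients.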